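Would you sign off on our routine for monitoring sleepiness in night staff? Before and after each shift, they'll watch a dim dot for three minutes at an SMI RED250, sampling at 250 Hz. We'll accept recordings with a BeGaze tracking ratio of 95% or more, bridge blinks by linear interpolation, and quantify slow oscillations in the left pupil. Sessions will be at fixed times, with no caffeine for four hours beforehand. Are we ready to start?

Look at how two of your steps depend on the same automatic label: the quality screen forgives whatever carries it, and the cleaning fills it in. Unless such a label is restricted to brief events, a long failure can be both overlooked and replaced with plausible numbers.

SMI's blink label apparently has no such restriction, and blink time doesn't lower the tracking ratio. Half a minute of closed or untracked eyes can thus pass your screen and become a straight line. A straight line has no oscillations, and tired staff are likely to produce the most gaps, so your sleepiest people could appear alert. The strict cutoff won't protect you, since over a third of one eye's data can be missing at 98%.

Before starting, add a direct check of the left eye ahead of interpolation. Count samples with a positive diameter and no blink label, and divide by 45,000 to get coverage. Extract the longest blink too, and initially withhold recordings with one over 5,000 ms from the oscillation analysis. That limit is lenient, so tune it to your data. Where coverage and ratio disagree, plot both eyes with the labels overlaid: ordinary blinks are brief and shared, one-eyed gaps suggest lost tracking, and long shared gaps may be either lost tracking or real eye closure, itself a sign of sleepiness. Report coverage and exclusions separately for sessions before and after the shift.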